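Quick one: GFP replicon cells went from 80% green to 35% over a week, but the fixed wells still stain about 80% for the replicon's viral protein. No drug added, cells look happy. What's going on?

Most likely the replicon is still there but has lost a working GFP. The insert costs replication efficiency, so deletion variants can take over while still making viral protein.

The possibilities, in order, are:

1. GFP is deleted or mutated. Run RT-PCR across the insert alongside early passage RNA. A shorter band indicates deletion, and sequencing will catch point mutations. Thaw an early vial or transfect fresh RNA, then limit passages.
2. Replication has fallen. Confluence or missing selection can push GFP below your threshold while sensitive antibody staining stays positive. Look for lower replicon RNA by RT-qPCR, keep cells subconfluent, and restore selection if applicable.
3. The measurements differ. Changed GFP settings or antibody background could create the gap, so check early passage and parental cells with identical settings.

The quickest first look is GFP and viral protein in the same cells, ideally by flow. Strongly stained cells with no GFP favour reporter loss, while both signals dimming together favours reduced replication. Use paraformaldehyde, since methanol can destroy GFP fluorescence.

If you have no early stock, sort the bright cells and freeze plenty promptly. Antibiotic selection maintains the replicon but usually won't protect GFP, so use viral staining or RNA as your readout if the loss recurs.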